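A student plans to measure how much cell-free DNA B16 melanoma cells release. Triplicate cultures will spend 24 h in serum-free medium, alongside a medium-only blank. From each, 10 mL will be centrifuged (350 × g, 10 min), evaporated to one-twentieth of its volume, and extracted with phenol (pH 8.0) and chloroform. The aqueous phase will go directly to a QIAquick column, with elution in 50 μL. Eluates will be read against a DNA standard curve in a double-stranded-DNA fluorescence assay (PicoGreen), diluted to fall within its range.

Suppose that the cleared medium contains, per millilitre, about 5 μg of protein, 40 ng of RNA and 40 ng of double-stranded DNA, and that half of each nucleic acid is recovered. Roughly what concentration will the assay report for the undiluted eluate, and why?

Each 10 mL sample starts with about 50 μg of protein, 400 ng of RNA and 400 ng of double-stranded DNA. Half recovery leaves 200 ng of each nucleic acid in 50 μL, or 4 ng/μL each. The total is far below the column's capacity of roughly 10 μg, so nothing saturates there.

RNA could inflate the reading, since it survives extraction at pH 8 and there is no RNase step. However, PicoGreen gives much less signal with RNA than with double-stranded DNA, roughly a few percent to a tenth for equal masses. You would need several times more RNA than DNA to shift the answer substantially. Here it should add at most about 0.4 ng/μL.

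Evaporation also concentrates the medium's salts twentyfold, to roughly 3 M, and loss of carbon dioxide makes it alkaline. That can disturb phase separation and weaken silica binding, so the student should confirm which layer is aqueous and bring the binding mixture to pH 7.5 or below with sodium acetate if needed. Any such losses are already included in your assumed 50% recovery.

Finally, carried-over salt, phenol or protein could alter fluorescence, but they would have to survive several cleanup steps. Phenol and chloroform easily remove 50 μg of protein, the column wash removes nearly all the salt and phenol, and dilution into the assay reduces any remaining traces further.

The assay should report about 4 ng/μL (4 μg/mL) after correction for dilution, perhaps slightly more from RNA, with the blank near zero. This is because the dye measures essentially just the 200 ng of recovered double-stranded DNA. It corresponds to 20 ng per millilitre of original medium, or 40 ng/mL after correction for recovery.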